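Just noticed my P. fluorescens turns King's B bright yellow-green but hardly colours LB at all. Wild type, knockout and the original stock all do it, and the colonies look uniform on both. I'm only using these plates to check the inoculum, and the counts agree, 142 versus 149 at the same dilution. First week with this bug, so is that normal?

Yes, that's normal. The yellow-green colour is pyoverdine, the fluorescent siderophore that P. fluorescens makes when it is short of iron. King's B is low in available iron and was designed to bring the pigment out, whereas LB has enough to keep production largely switched off.

Your counts of 142 and 149 agree well within counting error, so carry on with either medium. King's B is handy for a quick purity check, since your colonies should glow under a 365 nm lamp and most stray contaminants won't.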